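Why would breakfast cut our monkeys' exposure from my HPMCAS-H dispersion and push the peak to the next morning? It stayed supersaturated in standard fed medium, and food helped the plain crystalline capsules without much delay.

Most likely, breakfast keeps your dispersion too acidic to dissolve for hours, and some drug crystallizes before it is released. Standard fed medium (FeSSIF-V2) is pH 5.8, but a fed cynomolgus monkey's intestine is about 5 to 6, and HPMCAS-H can release drug at 5.8 yet barely dissolve at 5.0 to 5.5. It still takes up water, which makes the drug mobile, and higher pH downstream won't undo crystallization. Plain crystals disperse, empty with the food and benefit from bile.

There are three possibilities to separate, and they can occur together:

- Poor polymer dissolution in the fed intestine could explain both the loss and the delay, especially if your drug crystallizes readily, though this needs confirming. The M or L grade releases earlier, but may sustain supersaturation less well.
- Crystallization during hours in the stomach, which your test skips, also costs exposure. Lower the drug loading, or screen other polymers against that hold.
- An intact tablet or gummy plug may stay behind until the meal has cleared, leaving less opportunity for absorption. Use fast-dispersing granules or a tablet with more filler and about 5 to 10% croscarmellose.

First, run the actual dosage form beside the crystalline capsules in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0 for five hours, loading at least twice crystalline solubility. Stir gently (75 rpm), since vigorous mixing can hide clumping. Losing supersaturation at 5.0 to 5.5 while the capsules are unaffected supports the first cause.

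Separately, hold it at 37 °C in fed gastric medium or homogenized monkey breakfast, at pH 3 to 5, for 1, 4 and 8 hours and overnight, then transfer it to fed intestinal medium beside an unsoaked control. Examine solids from both tests promptly by polarized microscopy or diffraction, with a placebo blank because food can look crystalline too. Crystals with reduced supersaturation after the gastric hold support the second cause, while a persistent amorphous lump supports the third.

If that is inconclusive, compare the intact dose with a freshly dispersed suspension in the same fed monkeys. Sample to 48 or 72 hours, with points between 8 and 24, because a truncated AUC could exaggerate the loss, and record later meals. Meanwhile, dosing fasted and feeding four hours later should keep your studies moving.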